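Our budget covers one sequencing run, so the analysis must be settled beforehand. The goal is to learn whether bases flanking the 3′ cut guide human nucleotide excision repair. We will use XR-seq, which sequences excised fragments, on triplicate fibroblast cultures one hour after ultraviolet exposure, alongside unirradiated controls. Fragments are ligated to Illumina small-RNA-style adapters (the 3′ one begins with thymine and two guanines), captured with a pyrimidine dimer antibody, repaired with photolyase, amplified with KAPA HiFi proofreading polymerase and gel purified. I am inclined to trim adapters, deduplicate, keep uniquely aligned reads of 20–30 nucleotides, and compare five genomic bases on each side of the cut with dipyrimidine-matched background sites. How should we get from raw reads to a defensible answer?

Counting noise will hardly limit you, since a million unique reads fix each base frequency to about 0.04 percentage points. Systematic errors at the fragment end matter much more. Trimming should be harmless if done once: a read of 50 bases or more contains at least 20 adapter bases, enough to locate the junction unambiguously.

Ligation is less innocent. Ligases can favor some ends severalfold, and neither genomic background nor nearly empty unirradiated libraries reproduce that selection. It acts directly on the five bases inside the fragment, which makes the five beyond the cut look safer.

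But PCR can reach those too. A standard primer for this adapter ends in bases complementary to its opening thymine and two guanines. If the same triplet occurs near the end of an insert, the primer tip can pair there while the intervening template loops out, and proofreading can help imperfect matches by removing mismatched tips. The product is a shortened insert with a normal adapter. After alignment, its apparent cut sits immediately before a genomic copy of that triplet, mimicking an incision preference.

About one position in 64 carries the triplet, so roughly a tenth of fragments have one within six bases of the end. If a tenth of those become shortened during amplification, they add 1 percent of reads to a natural 1.6 percent, an enrichment of about 60 percent. A 27-base fragment shortened to 22 passes your filter, survives deduplication and recurs in all three replicates. I am unsure of the rate, but confident that rare events would suffice.

I would therefore trim, deduplicate and align as proposed, with two additions. Exclude from both reads and background every site where the genome just beyond the cut matches the adapter's first three bases. Also include an indexed pool of synthetic fragments with randomized ends, ligated and amplified identically, to measure end bias. Claim a flanking preference only where it survives the exclusion and exceeds that bias in every replicate.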